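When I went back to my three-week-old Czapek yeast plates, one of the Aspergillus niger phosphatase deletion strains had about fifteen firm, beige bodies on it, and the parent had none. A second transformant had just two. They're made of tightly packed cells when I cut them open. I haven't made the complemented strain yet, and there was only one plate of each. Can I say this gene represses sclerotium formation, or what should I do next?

Not yet, although it's a promising lead. Firm, beige bodies of tightly packed cells sound like sclerotia, but their formation is sensitive to plate conditions, so fifteen, two and zero on single plates could be chance. Seeing them in both transformants is encouraging if they arose independently. For now, say that you observed sclerotium-like bodies in two deletion transformants and none in the parent, on one plate each.

Photograph the plates, then repeat with the parent and both transformants, using five plates each in three runs with fresh spores. Pour 25 ml per plate from one batch of Czapek yeast agar per run, and spot equal inocula, say 1,000 conidia. Keep them dark at the original temperature, shuffle their positions, and match the original sealing. Count weekly for four weeks with the labels hidden, and treat each run as a replicate. Rinsing off the conidia at the end reveals buried sclerotia, which matters if the parent sporulates more heavily.

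A condition where the parent makes some gives you a better comparison than a baseline of zero, so add a set with 1% (v/v) Triton X-100, which induces sclerotia in many A. niger strains on Czapek yeast or malt extract agar. Spread about 25 conidia per plate, grow at 30 °C, and count sclerotia per well-separated colony on days 6 and 14. Record colony size too, in case the mutants are detergent-sensitive. The plain plates remain your test of whether they form sclerotia without induction.

Meanwhile, purify both transformants from single spores and confirm both deletion junctions and loss of the coding sequence by PCR. A heterokaryon, an extra integration or a second mutation could explain fifteen versus two. Make sure the control matches for the selection marker too, especially if you used pyrG.

Start the complement now, putting the gene with its native promoter back into the stronger producer. If independent deletions reproducibly make more sclerotia and complementation reverses that, you can say the gene negatively regulates their formation under these conditions. Record growth and conidiation as well, since the effect could be indirect. If only one transformant repeats, suspect a background mutation and test a third.

If nothing forms next time, try adding autoclaved raisins to the agar, which induces sclerotia in some A. niger strains.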